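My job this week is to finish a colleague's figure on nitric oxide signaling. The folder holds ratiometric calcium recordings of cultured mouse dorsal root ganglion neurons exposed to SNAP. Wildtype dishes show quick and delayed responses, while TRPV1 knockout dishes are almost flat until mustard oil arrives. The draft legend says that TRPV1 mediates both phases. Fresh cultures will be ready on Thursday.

That legend has to wait. Losing TRPV1 can cripple TRPA1's response to SNAP yet leave mustard oil working. The evidence is sparse and varies between labs, and lidocaine and hemin show no such collapse, so I'll check sizes and counts myself on Thursday.

Wildtype dishes get 1 µM BCTC three minutes before SNAP. Knockouts get ten minutes of 100 µM forskolin with 50 µM m-3M3FBS, or vehicle. If delayed responses survive blockade and return with sensitization, except in double knockouts, I'll write that TRPA1 probably carries them with TRPV1's support.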